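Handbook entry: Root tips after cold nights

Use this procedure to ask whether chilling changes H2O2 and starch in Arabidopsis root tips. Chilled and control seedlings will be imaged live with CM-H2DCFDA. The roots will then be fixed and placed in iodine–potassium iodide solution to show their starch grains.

Treating living Arabidopsis with iodide shifts superoxide staining, with labs differing on direction: upward in repeatedly dosed petals (unquantified, one-dye evidence), downward in certain stressed roots. Here iodide arrives after imaging and fixation, so it cannot affect the fluorescence.

1. Load and wash both groups identically, so their signals are comparable.
2. Image at fixed settings, because the readout is relative.
3. Fix and iodine-stain for equal times, because timing affects color depth.
4. Average by seedling, the independent replicate, and report fluorescence and starch area against unchilled controls.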